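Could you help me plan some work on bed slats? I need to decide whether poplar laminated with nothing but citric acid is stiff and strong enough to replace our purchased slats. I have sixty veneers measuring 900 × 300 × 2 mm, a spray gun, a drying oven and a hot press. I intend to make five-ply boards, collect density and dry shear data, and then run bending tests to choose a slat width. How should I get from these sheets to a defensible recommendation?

The usual way to laminate is to spread binder on both surfaces of a joint, but with citric acid alone that invites severe delamination. Your bending tests would then reflect loose plies, and you might oversize the slats or reject a usable material. Put the acid on just one surface per joint and press it against bare wood.

1. Sort out your smoothest, lightest sheets, and set one aside as the untreated cap for each board.
2. Spray one side of the other four with 50% aqueous citric acid. At 134 g/m², your 0.27 m² sheets each need 36.2 g of solution. Weigh what lands on the wood and keep mist off the backs.
3. Pencil a cross on each sprayed side, then give the veneers six hours at 60 °C.
4. Lay up four sheets with crosses upward and grain lengthwise, and add the cap. A single reversed sheet can create both a double-coated joint and an empty one.
5. With the platens at 180 °C, apply 1.5 MPa for 5 minutes and 3.0 MPa for 10. Ease back to 1.5 MPa for 2.5 minutes and 0.5 MPa for another 2.5.
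6. Check sawn edges and require at least 1 N/mm² in dry shear. If anything opens, investigate orientation and stray spray before raising the dose.
7. Once bonding passes, measure density and bend replicate slats alongside your purchased ones at the service span. Choose the width using the pressed thickness, since compression raises density by roughly a quarter.

This recipe has not been optimised, and the warning about two coatings rests on qualitative evidence that does not separate location from amount. You can check both with duplicate boards given 36.2 g on one face, 18.1 g on each or 36.2 g on each, holding everything else constant. Limit your recommendation to dry use until you have tested wet bond strength.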